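An environmental analyst might assume that all the pollutant extracted from a silicone sampler was dissolved in the silicone. But samplers left in tissue absorb contaminated fat too, in amounts that differ between organs. The general point is that an extra contribution inflates a total, and its correction can't be borrowed from other conditions.

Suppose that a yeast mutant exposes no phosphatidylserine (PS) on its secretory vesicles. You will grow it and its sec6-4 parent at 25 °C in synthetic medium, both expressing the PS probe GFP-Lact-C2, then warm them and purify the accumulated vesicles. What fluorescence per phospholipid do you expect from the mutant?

A summed signal falls to zero with its target only if nothing else feeds it. Match the parts:

| Sampler | Vesicles |
|---|---|
| Whole extract | Whole fluorescence |
| Pollutant in silicone | Signal from exposed PS |
| Pollutant in fat | PS-independent signal |
| Organ | Growth medium |

The mutant will therefore seem to keep PS that it has lost. Only the arithmetic is shared, since the source of the vesicle background is unknown.

Expect as much as roughly two-thirds of the parent's reading in synthetic medium, a provisional figure, and considerably less in rich medium. To locate the true zero, grow a sec6-4 cho1Δ strain, unable to make PS, with the same probe and medium. Add 1 mM ethanolamine to every culture, and subtract the cho1Δ value from both strains before comparing them.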